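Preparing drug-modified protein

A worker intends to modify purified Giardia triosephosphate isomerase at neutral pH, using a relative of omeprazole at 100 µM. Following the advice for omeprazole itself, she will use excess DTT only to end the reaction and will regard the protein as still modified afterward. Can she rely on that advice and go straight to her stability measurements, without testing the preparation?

Measure activity and free thiols before and after DTT first. With millimolar unacidified omeprazole, DTT stops this enzyme's inactivation and restores neither, but another drug or a lower dose may behave differently.

Give samples 5 mM DTT for 15 minutes, keeping DTT-free and drug-free controls. Assay activity, then centrifuge, desalt and determine thiols with 1 mM Ellman's reagent in 5% SDS. Only an increase counts as reversal. If both readings recover, leave DTT out of the preparation. If both remain depressed, proceed with the protein as modified.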